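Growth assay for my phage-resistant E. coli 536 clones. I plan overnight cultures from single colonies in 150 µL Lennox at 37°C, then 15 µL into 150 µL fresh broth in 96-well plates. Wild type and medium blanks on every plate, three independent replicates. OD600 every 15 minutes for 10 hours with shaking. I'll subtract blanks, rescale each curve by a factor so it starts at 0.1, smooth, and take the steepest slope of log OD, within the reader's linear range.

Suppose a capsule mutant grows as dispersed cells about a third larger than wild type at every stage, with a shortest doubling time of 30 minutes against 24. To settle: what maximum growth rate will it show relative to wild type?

Larger cells scatter light differently, so a given OD will represent a different cell number in the mutant. Could that distort its rate? The size difference would have to change during growth, or the cells would have to clump. Here they stay dispersed and about a third larger throughout, so the effect is a constant multiplier. Like my rescaling to 0.1 after blank subtraction, it shifts log OD vertically and leaves the slope alone.

The maximum rate is ln 2 divided by the shortest doubling time, giving 1.39 per hour for the mutant and 1.73 for wild type. The mutant will show 24/30, or 80%, of the wild-type maximum growth rate.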